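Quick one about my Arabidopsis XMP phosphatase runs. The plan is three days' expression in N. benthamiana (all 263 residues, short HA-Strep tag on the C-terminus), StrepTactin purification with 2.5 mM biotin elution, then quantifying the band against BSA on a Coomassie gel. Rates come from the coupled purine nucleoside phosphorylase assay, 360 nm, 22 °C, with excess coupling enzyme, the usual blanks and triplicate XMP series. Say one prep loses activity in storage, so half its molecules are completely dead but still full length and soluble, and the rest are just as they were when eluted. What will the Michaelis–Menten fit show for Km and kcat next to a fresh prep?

Let's separate what our two measurements count. Coomassie counts all full-length protein, dead or alive, while the rate counts only working molecules. Vmax therefore halves per unit of protein, but the survivors saturate at the same XMP concentration.

Now we can check the supporting materials. Biotin and elution buffer enter the assay with the enzyme, but biotin neither absorbs appreciably at 360 nm nor supplies phosphate, and any contaminating phosphate gives an offset rather than a sustained slope. BSA may bind dye differently from our tagged phosphatase, which biases absolute kcat, but the same factor applies to both preps and cancels.

The coupling enzyme could also act on our other product, xanthosine, diverting phosphate from the chromogenic substrate. To matter, xanthosine would have to compete with a large excess of that substrate, which is unlikely during initial rates.

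Finally, could the dead protein still bind XMP and soak it up? It would need to approach the substrate concentration. With enzyme typically nanomolar and XMP micromolar, that depletion is negligible.

So we expect the same Km within fitting error and an apparent kcat about half that of the fresh prep, with kcat/Km also halved. At equal protein loading, the curve keeps its shape at half the height. The surviving molecules have their original turnover number, and the apparent fall comes from dividing by total protein.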